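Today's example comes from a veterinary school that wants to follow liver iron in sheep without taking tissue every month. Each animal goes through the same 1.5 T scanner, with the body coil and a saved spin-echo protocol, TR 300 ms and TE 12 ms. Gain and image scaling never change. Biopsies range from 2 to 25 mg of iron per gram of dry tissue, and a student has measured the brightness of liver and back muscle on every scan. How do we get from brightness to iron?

You may want to divide liver by muscle to cancel scanner scaling. But that scaling is already constant, and dividing brings in the muscle's own fluctuations. At short TR and iron this low, you can add more scatter than you remove. So take the plain mean liver signal, S, fit ln(biopsy iron) = a + b × S, and predict iron as exp(a + b × S). The evidence is thin and sheep need their own validation, so fit the ratio too, keeping it only if its errors are smaller.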